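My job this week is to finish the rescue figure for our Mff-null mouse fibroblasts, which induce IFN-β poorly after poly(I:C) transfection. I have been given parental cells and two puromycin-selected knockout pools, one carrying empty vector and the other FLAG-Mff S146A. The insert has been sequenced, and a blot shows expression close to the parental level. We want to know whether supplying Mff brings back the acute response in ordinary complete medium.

Is there any reason not to use these pools as they are? Selected add-backs can give false negatives when they carry wild-type Mff, which can accumulate phosphate at serine 146 and stop supporting MAVS clustering. Our construct has alanine there, so that site cannot be phosphorylated. I can run the usual comparison with the stable cells.

I will seed all three lines at matching density and feed them on the same schedule. Each gets either 1 µg/mL low-molecular-weight poly(I:C) with transfection reagent or the reagent alone. I will collect RNA at about eight hours, measure IFN-β against a steady reference gene, and repeat the experiment on three separate days.

If the add-back rises above the vector pool toward the parental response, I will call it a rescue. If it does not, I will take that seriously and look at poly(I:C) delivery, the fraction of expressing cells, and a second knockout clone. The legend will name the construct, and my conclusion will concern acute induction in fed cells, as requested.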